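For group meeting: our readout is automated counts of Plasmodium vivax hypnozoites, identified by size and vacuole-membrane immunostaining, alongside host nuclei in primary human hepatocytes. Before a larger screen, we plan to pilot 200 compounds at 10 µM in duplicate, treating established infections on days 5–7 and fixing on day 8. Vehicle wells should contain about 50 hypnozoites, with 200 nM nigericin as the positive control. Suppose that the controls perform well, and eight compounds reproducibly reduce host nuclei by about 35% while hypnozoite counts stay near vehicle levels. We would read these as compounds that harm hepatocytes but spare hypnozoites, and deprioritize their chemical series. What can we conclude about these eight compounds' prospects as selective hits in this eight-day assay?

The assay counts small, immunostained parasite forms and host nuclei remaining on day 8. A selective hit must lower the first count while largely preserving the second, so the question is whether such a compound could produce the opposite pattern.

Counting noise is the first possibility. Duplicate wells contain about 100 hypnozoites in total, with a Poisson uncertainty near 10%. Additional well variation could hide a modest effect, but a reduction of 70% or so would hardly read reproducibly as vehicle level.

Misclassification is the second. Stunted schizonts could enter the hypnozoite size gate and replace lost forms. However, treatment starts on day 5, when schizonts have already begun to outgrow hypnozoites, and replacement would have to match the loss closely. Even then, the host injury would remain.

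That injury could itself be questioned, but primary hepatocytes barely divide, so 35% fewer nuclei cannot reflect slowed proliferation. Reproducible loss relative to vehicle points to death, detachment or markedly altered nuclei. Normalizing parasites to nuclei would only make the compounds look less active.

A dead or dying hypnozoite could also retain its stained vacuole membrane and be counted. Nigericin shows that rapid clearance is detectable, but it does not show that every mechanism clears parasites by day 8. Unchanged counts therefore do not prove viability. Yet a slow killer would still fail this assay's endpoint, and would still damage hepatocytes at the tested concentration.

A fast killer might fail at that concentration too, if the host injury itself keeps dead parasites in view. The count falls only when a form is physically removed, and an intracellular parasite may depend on its hepatocyte for disposal. With a third of the nuclei gone, the surviving cells cannot be assumed to function normally. Killing and disposal could then have different dose dependences, so that less compound produces a larger fall in counts.

Nothing in the pilot design predicts whether this actually occurs. Limited experimental evidence indicates that toxic doses frequently leave damaged hypnozoites countable, giving a bell-shaped inhibition curve even for selective compounds. The mechanism has not been established, and neither has the proportion of toxic wells that conceal a useful hit.

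The supposed result therefore shows host toxicity at 10 µM and leaves the compounds' prospects open. All eight should be retested at 1 and 0.1 µM on the same eight-day schedule, with nuclei counted in every well, which takes only 32 test wells in duplicate. Any that reduce hypnozoites while preserving nuclei merit a full titration. Their series should keep their current priority until those results are available.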